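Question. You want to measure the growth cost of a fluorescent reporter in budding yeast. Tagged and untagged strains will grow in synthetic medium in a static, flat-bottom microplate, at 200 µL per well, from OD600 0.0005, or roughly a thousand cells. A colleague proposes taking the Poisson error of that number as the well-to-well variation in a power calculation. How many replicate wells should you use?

Model answer. The calculation assumes that equal numbers give equal signals, although the sample is sparse, unstirred and only partly illuminated. Under those conditions descendants pile up beside their ancestors, and two equal populations can read differently simply because their piles fall in different places.

The Poisson figure, about 3%, describes how many yeast enter each well. It says nothing about where their microcolonies will lie relative to the beam. It will understate the noise and suggest too few wells, so a real cost could be missed and the reporter declared harmless.

No replicate number can be justified until the wells grow as continuous lawns and their scatter has been measured. Raise the starting OD600 to about 0.01, using log-phase cells and the same 200 µL. As the best density may vary between laboratories, also try 0.005 and 0.02, with four or more wells at each. After a day, discard any density showing discrete colonies, and take the lowest remaining one whose curves overlap. Base the number of wells on the variation observed at that density, and seed every independent culture in the comparison the same way.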